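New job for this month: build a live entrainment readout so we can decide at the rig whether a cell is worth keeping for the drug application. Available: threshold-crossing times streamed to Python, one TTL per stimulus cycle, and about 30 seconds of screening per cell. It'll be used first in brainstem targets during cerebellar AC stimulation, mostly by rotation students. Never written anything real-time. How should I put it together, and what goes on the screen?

I'd write a small Python program that recomputes everything twice a second, which needs no special real-time techniques. Have one thread put spike and TTL times into a queue, and let a PyQtGraph timer empty it and redraw. Use hardware timestamps from the same acquisition clock. Each spike's phase is its fractional position between the surrounding TTLs, times 2π. Hold spikes until the next TTL arrives, and discard cycles with missing or doubled pulses.

On screen, put an 18-bin phase histogram, a raster of phase against time to show drift, firing rate, spike count and a large verdict. Report pairwise phase consistency (PPC), since vector strength is inflated at low counts. With n spikes and vector strength R, PPC is (nR² − 1)/(n − 1). Calculate it on doubled phases too, show both and judge from the larger. Cells downstream of the cerebellum can lock at two opposite phases, which cancel in ordinary PPC, so students could skip a strongly entrained cell. How often your brainstem targets do this is uncertain, so label significant cells "two peaks" when the doubled score is higher, and check their histograms.

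Give students a Start button that runs 5 seconds of baseline and 25 of stimulation, then shows Keep, Skip or Too few spikes. I'd start with Keep requiring 100 spikes, PPC above 0.02 and Rayleigh p below 0.01 on either ordinary or doubled phases, then tune that on old recordings. Judge only at the end, since stopping when it looks good inflates false positives. Slow cells may need another 30 seconds. For bursty or very regular cells, replace Rayleigh with a comparison against shuffled interspike intervals.

Your biggest risk is stimulus artifact, which can look like perfect locking with one peak or two, and crossing times alone can't exclude it. Flag very narrow peaks or exactly one or two events per cycle, and have students check waveforms in the acquisition software before accepting. If in doubt, back the electrode off the cell and see whether the crossings persist.

Build it against a replayed recording first, then test in saline with the stimulator on. Log every screened cell, and collect a fresh baseline before the drug, because cells selected for high scores tend to score lower next time, which mimics a drug effect.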